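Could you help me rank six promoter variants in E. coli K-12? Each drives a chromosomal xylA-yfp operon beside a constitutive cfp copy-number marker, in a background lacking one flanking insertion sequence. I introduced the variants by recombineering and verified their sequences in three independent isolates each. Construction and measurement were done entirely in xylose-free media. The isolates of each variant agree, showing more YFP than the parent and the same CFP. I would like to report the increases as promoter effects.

A hasty verdict of possible amplification would cast doubt on sound promoter measurements. An unchanged marker misleads when cells have been selected for more of a gene's product. That selection enriches rare duplications, which can form without flanking repeats and omit the marker, so the gene's dosage must then be measured directly. Your strains were built and grown without xylose, so extra xylA offered no advantage and nothing enriched such duplications. Agreement among independent isolates also ties each increase to the change you made.

Go ahead with the ordinary comparison.

1. Grow the variants, the parent and a nonfluorescent control in the same medium, and read them at matched density in exponential phase.
2. Subtract medium blanks, divide fluorescence by optical density, and subtract the control's autofluorescence per unit density.
3. Divide each corrected YFP value by the parent's, using CFP to check for general shifts in expression.
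4. Rank the variants by mean fold increase, showing the spread among isolates.

You can report these increases as promoter effects without further copy-number assays.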